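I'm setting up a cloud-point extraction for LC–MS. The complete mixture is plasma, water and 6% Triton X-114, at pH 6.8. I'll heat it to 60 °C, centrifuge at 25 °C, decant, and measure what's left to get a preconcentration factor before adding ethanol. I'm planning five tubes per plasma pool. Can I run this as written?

Best answer: Treating all the retained material as product gives too high a figure if something else is retained with it. Iron assays of magnetic particles extracted from bacteria can overstate yield, for example, probably because the magnet also collects unbroken cells.

For that to matter in your tubes, a second liquid would have to stay behind when you pour. This happens with 20–30% ammonium acetate, where an extra aqueous layer sits under the surfactant. It inflates the volume and lowers the apparent preconcentration unless it is removed by microsyringe.

Your mixture has no added salt, though. Under your conditions it gives two layers, with the surfactant at the very bottom and no aqueous layer trapped beneath. Run it as written: decant, measure the viscous phase, divide the sample volume by that volume, and dilute with ethanol.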